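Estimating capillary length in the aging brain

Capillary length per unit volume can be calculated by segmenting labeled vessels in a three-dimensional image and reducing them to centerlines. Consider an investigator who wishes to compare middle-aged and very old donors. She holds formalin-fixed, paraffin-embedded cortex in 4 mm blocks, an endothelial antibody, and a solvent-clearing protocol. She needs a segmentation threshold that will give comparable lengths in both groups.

A usable threshold depends on how the tissue is prepared. Lipofuscin and blood often remain fluorescent after bleaching and can be traced as vessels. Quenching them with copper after staining, as is customary for sections, also suppresses labeling in cleared blocks. Faint capillaries may then break into fragments, and length is underestimated. No threshold restores missing signal.

Copper is therefore applied before immunolabeling, since its effect on pigment endures through staining and clearing. Bleached, washed blocks from both groups are gently agitated in 10 mM copper sulfate in 50 mM ammonium acetate (pH 5) for three hours, in darkness at room temperature. Two hour-long PBS washes and an overnight wash precede the labeling procedure.

Because the evidence is qualitative and findings differ among laboratories, a local check is required. Matched pieces with and without pretreatment are imaged identically, including no-primary controls. Background should decrease at surface and center while background-subtracted vessel intensity is maintained. The threshold is then set above the residual fluorescence of pretreated controls, and the traces are inspected for gaps.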